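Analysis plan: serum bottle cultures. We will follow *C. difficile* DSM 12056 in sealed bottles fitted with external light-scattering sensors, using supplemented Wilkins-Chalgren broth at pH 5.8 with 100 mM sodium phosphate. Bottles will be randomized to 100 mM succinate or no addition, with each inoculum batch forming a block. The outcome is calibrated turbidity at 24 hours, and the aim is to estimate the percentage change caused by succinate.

The natural first analysis is to confirm that the phosphate-only bottles grow well and assign any deficit to succinate. That would mislead here. Neither ingredient lowers this strain's turbidity alone at this pH, whereas the pair cuts it to roughly a quarter. Randomization cannot separate their roles when every bottle contains the same buffer.

Each block will therefore include both treatments at 0, 10, 50 and 100 mM phosphate. We will model log turbidity with terms for block, succinate, phosphate level and succinate by phosphate. The last term shows whether succinate's proportional effect depends on the buffer. Every bottle's pH will be recorded at both ends of the run, since poorly buffered bottles may drift.

Why would two tolerated ingredients inhibit together? The cause has not been determined. Higher ionic strength accompanies lower turbidity, but sodium, osmotic stress, a specific action of phosphate and unequal pH all remain candidates.

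If the effect varies with phosphate after pH differences are excluded, we will take our estimate from the lowest concentration that keeps pH within about 0.2–0.3 units and shows no shift. If none qualifies, we will repeat the series with another buffer.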